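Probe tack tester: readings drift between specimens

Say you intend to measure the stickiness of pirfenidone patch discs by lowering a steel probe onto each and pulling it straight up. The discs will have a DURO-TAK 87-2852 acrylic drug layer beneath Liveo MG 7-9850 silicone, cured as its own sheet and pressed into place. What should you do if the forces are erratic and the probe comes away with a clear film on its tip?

Suspect the join between the adhesives. In pirfenidone patches built this way, the silicone separates from the acrylic and stays behind during peeling. A straight pull loads the join differently and may not act alike, but if it also lifts the silicone, the instrument is recording the patch coming apart. Cleaning or recalibrating the probe would leave that fault in place.

To check, take one dried drug sheet and prepare pressed and liquid-coated specimens at about 10 and 20 mg/cm² of silicone. For liquid coating, mix the parts 1:1, degas, spread on the cooled acrylic within 30 minutes, and cure for 20 minutes at 80 °C. This prevents detachment on peeling provided the coat exceeds 10 mg/cm². Peel each type from a glove, then test fresh pieces with a clean probe, looking for residue both times.

If the thick liquid coat smears, cure the same mix equally thickly on inert film. Correct the mixing or heating if it fails there, and otherwise try drying the acrylic longer. Once glove and probe stay clean, measure tack on the thick, liquid-coated discs.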